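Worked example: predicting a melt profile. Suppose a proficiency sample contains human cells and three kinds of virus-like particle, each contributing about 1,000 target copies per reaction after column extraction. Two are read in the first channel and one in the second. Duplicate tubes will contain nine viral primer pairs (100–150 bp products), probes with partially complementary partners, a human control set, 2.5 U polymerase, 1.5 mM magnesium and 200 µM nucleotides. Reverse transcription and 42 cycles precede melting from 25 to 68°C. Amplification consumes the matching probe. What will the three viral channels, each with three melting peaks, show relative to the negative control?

The readout works by subtraction. An intact probe melts from its partner at a characteristic temperature, so consuming that probe shrinks its peak. The chemistry is simplest with an extracted clinical specimen containing one virus, where it relies on clean, accessible RNA and enough amplification to use up much of the probe. Your particles should release their RNA on lysis as virions do, and the 1,000 copies are counted after extraction, so recovery is already accounted for.

What differs is that three viral targets and the human control share one tube, so I would check whether any could be starved. As a rough estimate, four 125 bp products reaching 200 nM each would use 200 µM of the 800 µM total nucleotide, assuming the usual 200 µM of each. Polymerase can become limiting near the plateau, but that mainly hurts a target starting orders of magnitude behind its competitors. Your viral targets start level, have similarly short products and should emerge together at roughly cycle 28–32, leaving ten or more cycles to consume probe. The human control may come up earlier, but one short product is unlikely to monopolise 2.5 U of enzyme. Competition might make the depletion somewhat uneven, but should not hide a target.

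Sharing a channel is also manageable. The two targets will merge into one amplification curve, but their probes melt at different temperatures and are read separately.

The negative control should therefore retain all nine viral peaks. Against it, both duplicates should show two peaks markedly reduced or absent in the first channel, with the remaining peak preserved. The second channel should show one reduced or absent peak and two preserved, and the third should match the control at all three positions. The human control should amplify in its own channel.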